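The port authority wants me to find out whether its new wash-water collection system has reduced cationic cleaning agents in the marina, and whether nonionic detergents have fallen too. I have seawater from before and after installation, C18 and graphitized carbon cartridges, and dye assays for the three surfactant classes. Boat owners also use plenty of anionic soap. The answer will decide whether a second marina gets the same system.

What could change my readings without any change in the cleaners? The soap could. Anionics suppress the cationic assay even as a minor component, and a severalfold excess can blank it out. More soap after installation would look like successful cationic removal. Cationics also boost the cobalt thiocyanate color, so a real fall in them could pass for a fall in nonionics.

My best protection is that C18 takes mainly anionics and carbon mainly cationics, with nonionics on both. Tipping the eluates together would throw that away, so they stay apart until I have numbers.

I'll filter 200 mL, run it through C18, catch the flow-through and load that onto carbon. Each cartridge gets 8 mL of acetonitrile and its own vial. After drying under nitrogen, I'll take each residue up in a measured 4 mL of ultrapure water. That covers 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Some of each class may land on either cartridge, so I need all six assays, along with blanks for both cartridge types. For anionics I'll use ethyl violet with sodium sulfate, which tolerates the other classes.

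Each extract's concentration is C = D × (A − A_blank)/m, with A the absorbance, m the calibration slope and D any dilution beyond the standards. Each class in seawater is then (C₁ × 4 mL + C₂ × 4 mL)/200 mL. Those totals are what I'll compare across dates.

Before claiming a decline, I'll spike replicate extracts from both periods with cationic standard. If the later ones recover less, masking could explain the drop. I'll also flag nonionics in any extract with comparable cationics. What is known comes from only a few model surfactants, so I won't borrow correction factors. I'll take my own mixed standard in salt water through everything, report its recoveries, and describe the cationic values as probably low.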